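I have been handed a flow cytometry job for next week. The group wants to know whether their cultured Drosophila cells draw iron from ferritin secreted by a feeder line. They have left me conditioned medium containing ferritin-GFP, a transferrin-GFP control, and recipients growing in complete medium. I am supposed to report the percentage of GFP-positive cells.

My gate would count tags, and ferritin brings perhaps one per thousand iron atoms, against transferrin's one per atom. GFP might block docking too. Negative cells could thus belong to a line that uses ferritin. I need iron-starved recipients with working endocytosis, so I will chelate, wash, and check that Alas rises and reverses with iron here. Then I will compare media from untagged iron-rich and iron-poor feeders against fresh medium. Rescue specific to iron-rich feeders, surviving transferrin depletion and unmatched by free iron, would point me indirectly toward ferritin.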